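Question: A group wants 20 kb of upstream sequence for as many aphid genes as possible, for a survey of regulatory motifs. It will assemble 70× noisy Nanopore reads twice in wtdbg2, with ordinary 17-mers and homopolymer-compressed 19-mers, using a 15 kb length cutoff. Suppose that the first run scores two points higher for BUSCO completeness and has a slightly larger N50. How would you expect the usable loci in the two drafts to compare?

Model answer: The drafts are ranked on overall statistics, whereas usefulness is decided locus by locus. When two methods extract different clues from identical input, being ahead on average does not mean being ahead everywhere. Their successes may overlap heavily without either set containing the other.

A locus is usable here only if the gene is assembled and its contig continues 20 kb upstream. The two seed types probably detect different read overlaps, which could affect both conditions. I would expect most loci to be shared and the first draft to have somewhat more, but some may well be usable only in the second. Their number cannot be inferred from the two-point margin. Using the first draft alone would drop them from the survey unnoticed.

Since ordinary and compressed runs can recover different genes and break at different sites, a merge can be more complete and more contiguous than either. Support for this is limited, so the group should first compare BUSCO identifiers and align the drafts, looking for genes complete only in the second and for contigs that cross the first's breaks.

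If it finds them, it should run quickmerge with the first draft as query, starting from `-ml 10000` and an `-l` near the second's N50, without expecting every gene to transfer. It should retain the merge if completeness and contiguity improve at the same polishing stage, with plausible size and no appreciable extra duplication. A false join could give a gene the wrong upstream region, so it should polish, purge haplotigs and check the new junctions against spanning reads before extracting the sequences.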